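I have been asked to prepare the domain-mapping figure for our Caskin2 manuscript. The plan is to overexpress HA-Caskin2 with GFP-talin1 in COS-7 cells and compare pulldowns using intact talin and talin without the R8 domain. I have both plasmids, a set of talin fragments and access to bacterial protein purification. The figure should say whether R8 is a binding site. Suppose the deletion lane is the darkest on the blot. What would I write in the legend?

I could not write that R8 does not bind. In this COS-7 system, removing R8 increases Caskin2 recovery over the weak wild-type signal, and R8 nevertheless binds Caskin2 directly. My figure needs evidence beyond that lane.

First I will set up six samples. GFP, intact talin and the deletion will each meet normal Caskin2 and Caskin2 without residues 1183–1202, its talin-binding motif. I will confirm similar HA inputs and divide bound HA by captured GFP.

If that division erases the gain, I had more bait and will interpret the corrected number. A drop would support a role for R8. If motif-deleted Caskin2 comes down too, I will suspect stickiness or a second interface and move straight to isolated R8.

If binding holds up and needs the motif, R8 stays a candidate while I look for others. I will model the motif with each talin domain in AlphaFold Multimer and look for low interchain predicted aligned error across the five top models. The screen must separate a known binder from a non-binder before I believe it. Then I will pull down with fragments covering R8, the candidates and a predicted non-binder. These identify regions only, and lysate could supply a bridging protein.

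The decisive panel will use purified, unmutated R8 with both purified Caskin2 versions. Binding only to the normal version shows a direct site.

Extra sites would not by themselves explain a gain. Opening of talin's self-inhibited fold might, but that is a guess, as is misfolding. After the controls, the first thing to try would be an independent opening mutation with and without the deletion. Opening predicts that the mutation raises binding and the deletion then adds little.

I will clone the Caskin2 mutant today and write the legend's R8 claim from the purified-domain panel.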